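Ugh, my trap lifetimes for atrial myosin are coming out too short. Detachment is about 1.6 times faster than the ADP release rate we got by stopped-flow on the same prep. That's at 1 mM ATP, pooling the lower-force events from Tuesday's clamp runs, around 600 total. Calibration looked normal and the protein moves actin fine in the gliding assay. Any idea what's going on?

My best bet is the low-force selection. In an isometric clamp, force takes time to build, so attachments that end early also register low forces. Pooling those events picks out short lifetimes and inflates the rate, even with perfectly good protein.

The quickest test is to record a few hundred events with feedback off, using the same buffer and ATP. If that rate matches stopped-flow, the problem lies in the clamp or its analysis. I'd consider the causes in this order:

1. The force cut is selecting short events. In Tuesday's data, plot force against duration and look for low-force events bunched within the loop's rise time. Keep only events that outlast settling, subtract that cutoff from their durations, and fit all forces by maximum likelihood to k(F) = k0 exp(-Fd/kBT). Compare k0 with stopped-flow.

2. The conditions differ. ADP release is temperature sensitive enough that roughly 4 to 5 °C could explain the whole gap, and a chamber on an oil objective can run well above a stopped-flow held at 20 °C. Measure it with a fine thermocouple after warm-up, then repeat the stopped-flow at that temperature, matching free magnesium, pH and ionic strength.

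3. The picker is splitting attachments or counting noise. Under feedback, bead covariance can rise briefly while myosin stays bound, fooling even separate entry and exit thresholds. Early fragments can then land in your low-force pool, because their baselines are measured under load. Overlay the picker's calls on about 50 events and look for gaps that both last less than twice the covariance window and show no return of motor bead force to baseline. Merge across any such gaps before filtering events or measuring forces, then refit. Inspect the merges, since this test is unreliable near zero force or with a slow loop. Run the picker on a feedback-on trace away from the pedestal too. Lower gain helps if the loop rings.

Insufficient ATP, resisting load and missed brief events would all lengthen the apparent lifetimes, and counting error on 600 events is only about 4%.

If the gap survives those checks, run a feedback-off ATP series from about 10 µM to 2 mM. A fast population that persists at low ATP suggests heads detaching without completing the cycle. Fit it separately and compare the saturating rate of the ATP-dependent population with ADP release.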